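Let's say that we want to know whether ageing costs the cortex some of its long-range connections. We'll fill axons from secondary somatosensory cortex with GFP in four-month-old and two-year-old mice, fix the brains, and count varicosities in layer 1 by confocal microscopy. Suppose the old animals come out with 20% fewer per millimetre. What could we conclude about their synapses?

So far, we could conclude only that they have fewer varicosities. On these axons, expect a little under two thirds of confocal varicosities to be synaptic. Hollow swellings and purely mitochondrial ones get counted too, and no size limit sorts them out cleanly. Meanwhile, any synapse between swellings is missed. That proportion comes from one animal and labs' findings differ, so we need to check our own.

Write bouton density as varicosity density times p/s, where p is the fraction of varicosities with synapses and s is the fraction of presynaptic sites that we spot. Now let both vary with age. If p were 0.6 in young mice and 0.75 in old ones, with s unchanged, our whole 20% loss would vanish. A fall in s could erase it too.

Our conclusion therefore needs both fractions measured. We match imaged axons to volume electron microscopy, ideally in several mice of each age, inspect swellings and shafts, and correct each group separately, with error bars. If that instrument is out of reach, we report a fall in varicosity density and show the range of synaptic changes it allows.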